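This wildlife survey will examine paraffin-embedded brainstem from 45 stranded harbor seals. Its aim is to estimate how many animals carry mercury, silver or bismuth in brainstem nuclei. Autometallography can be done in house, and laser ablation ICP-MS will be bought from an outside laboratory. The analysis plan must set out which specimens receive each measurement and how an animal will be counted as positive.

**Rationale.** In paraffin sections of adult human locus ceruleus, about half or more of stain-negative cases map one of these metals, chiefly silver, and stained cases can map none. That rate cannot be assumed for seals, but undercounting is a risk to check. Neither measurement will determine which animals receive the other.

**Sections.** We will cut adjacent sections and record their orientation. One will be stained, scored and used to locate the nuclei. The same nuclei on the same side will be ablated on an unstained neighbor.

**Early check.** The first ablation batch will contain about six stain-negative seals, a positive control and a processing blank. We will record mercury, bismuth, silver-107 and silver-109.

Signal that follows the anatomy and exceeds the blank, with silver at its natural isotope ratio, will show that staining misses metal in this material. Signal in the blank, confined to edges or with the wrong ratio will be investigated as suspected artefact. Six empty maps with a working control would suggest that fewer than half of the unstained seals would map positive. That would still allow rarer misses, so mapping will continue for the full count.

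**Counting.** Each seal will be classed as positive on both tests, the stain only, the map only or neither. An empty map will not cancel a positive stain.

**Grain identity.** Metals mapped in a stained animal will be listed as candidates, since grains could contain mercury below the mapping limit even where only silver appears. Before attributing grains to silver, we will remove silver from an adjacent section with potassium cyanide, under approved cyanide safety procedures, and stain it. Loss of grains will support silver, while persistence will point to mercury or bismuth.

**Primary result.** We will test all 45 seals both ways and report the proportion positive by either method, alongside the four class counts.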